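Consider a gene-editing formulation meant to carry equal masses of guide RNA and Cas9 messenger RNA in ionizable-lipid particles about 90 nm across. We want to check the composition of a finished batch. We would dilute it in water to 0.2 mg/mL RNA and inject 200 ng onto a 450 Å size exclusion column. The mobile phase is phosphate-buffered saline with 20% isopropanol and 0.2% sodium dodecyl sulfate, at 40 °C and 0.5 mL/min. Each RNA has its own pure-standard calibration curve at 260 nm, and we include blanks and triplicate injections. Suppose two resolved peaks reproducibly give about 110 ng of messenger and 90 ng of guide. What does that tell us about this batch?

Let's first ask whether the particles open, since we dilute them only in water. Surviving particles would elute early and scatter light, inflating the apparent messenger peak. But our roughly 1 µL injection meets a large excess of warm SDS and isopropanol, which should dissolve the lipids and release the RNA. Recovering 200 ng in two reproducible peaks supports that, and the lipids themselves absorb little at 260 nm.

Next, could some guide travel with the messenger? We would need about 10 ng, a tenth of the intended guide, to turn 100:100 into 110:90, and the total would not reveal it. However, the guide is not designed to pair with this messenger, SDS disrupts lipid bridging, and small guide oligomers should still elute later than an RNA roughly 45 times the guide's length. That much hidden guide is unlikely.

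So we read the batch as about 55% messenger and 45% guide by mass, or 1.2:1, with essentially full recovery. It is modestly messenger-rich, with each component about 10% off target, and acceptability depends on our specification. Because we dissolved the particles, this describes total batch composition, without telling us encapsulation or how the RNAs are shared among particles.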